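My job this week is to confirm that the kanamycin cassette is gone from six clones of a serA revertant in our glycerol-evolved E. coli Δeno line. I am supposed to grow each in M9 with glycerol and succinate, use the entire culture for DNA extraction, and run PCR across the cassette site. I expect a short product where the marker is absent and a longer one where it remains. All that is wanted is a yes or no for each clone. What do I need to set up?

A band's position reports the length of DNA between two primers, and a base substitution leaves that length unchanged. That settles my one hesitation about the medium.

I would avoid glycerol plus succinate if these cells were headed for a glycerol growth test. In this background, revertants raised that way can go on to grow with new serA mutations, so the evolved allele looks unnecessary when it is needed. For that purpose I would use xylose plus succinate. But every cell in these tubes will be lysed, and a suppressing point mutation can neither put the cassette back nor remove it. A tube full of such mutants would give me the same band.

So the work is routine.

1. I will choose primers outside the cassette and its recombination sites, and calculate both product sizes from the map. With flanking primers, successful removal gives a band of its own.
2. I will inoculate one labeled tube per clone from a single colony, using the glycerol and succinate medium, and keep the source plates.
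3. Once the tubes are turbid, I will pellet the cells and extract the DNA.
4. I will set up the six reactions alongside DNA from the cassette-bearing precursor and a water control. The extension time must allow the longer product to form, or I could overlook a retained cassette.
5. I will run the products beside a ladder on an agarose gel that separates the two sizes. The precursor should give the long band, and the water should give no product.
6. I will score a short band alone as removal and a long band as retention. Both together call for restreaking, while an empty lane calls for repeating the PCR.

Nothing in this readout depends on whether the cells can grow on glycerol alone. I will use the medium as requested and score the clones by product size.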